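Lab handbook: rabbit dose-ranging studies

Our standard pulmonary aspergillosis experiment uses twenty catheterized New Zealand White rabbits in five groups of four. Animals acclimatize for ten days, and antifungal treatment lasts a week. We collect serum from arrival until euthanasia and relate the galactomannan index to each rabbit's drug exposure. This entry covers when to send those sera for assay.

1. Assay during acclimatization, before surgery. Uninfected rabbits can have persistently high indices that later resemble treatment failure.
2. Retest animals above your prespecified cutoff (start from 0.5) using fresh serum. Replace persistent positives, because subtracting baseline cannot reliably recover their response.
3. Repeat within a day before inoculation, and read the results before randomizing. A baseline left in the freezer reveals the problem too late for replacement.
4. Check your first delivery before ordering many reserves, because evidence on frequency is thin.
5. Batch and blind later samples, since they do not determine eligibility.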